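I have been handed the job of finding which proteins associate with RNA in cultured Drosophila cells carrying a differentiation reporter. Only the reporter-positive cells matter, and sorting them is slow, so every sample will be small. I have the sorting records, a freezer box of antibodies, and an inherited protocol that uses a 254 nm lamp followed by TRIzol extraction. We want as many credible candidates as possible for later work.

My real constraint is protein recovered per cell. The lamp is a poor fit, since UV seems to attach only a small share of bound protein. Seeing RNA at the interphase would not reassure me, because a few links per transcript can put it there. Mild formaldehyde should give me much more protein, so I will use it for discovery.

I will fix at room temperature for 10 minutes with 0.1% formaldehyde in PBS and stop with 125 mM glycine for 5 minutes. For up to about 50 million cells, I will use 1 mL TRIzol and 200 µL chloroform, centrifuge, and save the interphase, making three rounds in all. After methanol precipitation, the pellet goes into 100 µL of 100 mM triethylammonium bicarbonate, 1 mM MgCl₂ and 1% SDS for 20 minutes at 95 °C. Once cool, it gets 2 µg RNase A/T1 for two hours at 37 °C and a further 2 µg overnight. One last separation sends the freed proteins into the organic phase, from which I will precipitate them.

Will this stay clean in fly cells? I cannot assume so, as the support comes from human HEK293T cells and a handful of markers. I will spend unsorted cells on a pilot, loading equal fractions of fixed, irradiated, uncrosslinked and no-RNase preparations. Known fly hnRNP and SR proteins should appear only with digestion, and actin and histone H3 should be missing. I will quantify the gain and resist raising the dose.

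For the spectra, I will pick thresholds that maximize true-positive rate minus false-positive rate against reference proteins. Glycoproteins must go, since they need no RNA to reach the interphase. I will be lenient about ratios over uncrosslinked cells, because proteins with RNA recognition motifs can survive without crosslinking.

My list may include indirect partners, so the best candidates will go under the lamp afterward to test direct contact.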